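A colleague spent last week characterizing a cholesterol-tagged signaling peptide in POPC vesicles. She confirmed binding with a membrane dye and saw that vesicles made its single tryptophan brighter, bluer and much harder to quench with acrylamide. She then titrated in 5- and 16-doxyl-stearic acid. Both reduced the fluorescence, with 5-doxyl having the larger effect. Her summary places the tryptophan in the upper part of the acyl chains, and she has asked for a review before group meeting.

Her reading is sound. This comparison becomes misleading when an anchored peptide responds to 16-doxyl alone. That pattern can come from a tryptophan in water, probably because the mobile label rises to the interface, and it cannot give a depth. Her peptide responds to both probes, as an inserted residue usually does. The spectral changes and acrylamide protection agree, and binding is established, so the conventional analysis can go ahead.

1. Subtract the matching peptide-free blank from each reading, and correct for dilution and inner-filter absorption. Otherwise, signal lost for optical reasons will be counted as quenching.

2. Express each probe's concentration as its concentration in the membrane, using its partition coefficient and the lipid volume. The two fatty acids need not enter the bilayer equally, and an unequal supply could distort their ranking.

3. For each probe, fit I₀/I = 1 + Ksv[Q]. Here I₀ is the intensity without quencher, I is the intensity with it, and [Q] is the membrane concentration. If a plot curves, compare the initial linear regions and say so.

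4. Compare the two Ksv values along with their uncertainties from replicate preparations. The probe with the reliably larger constant is taken to lie nearer the tryptophan on average.

5. Assign the residue to that probe's region. Stronger quenching by 5-doxyl indicates the upper acyl chains, a little below the headgroups. Report this as an approximate average location, because both the residue and the labels move.

Provided her ranking includes those routine corrections, she needs no further experiment. She can draw the cholesterol within the bilayer and the tryptophan shallowly inserted, and present the summary as written.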